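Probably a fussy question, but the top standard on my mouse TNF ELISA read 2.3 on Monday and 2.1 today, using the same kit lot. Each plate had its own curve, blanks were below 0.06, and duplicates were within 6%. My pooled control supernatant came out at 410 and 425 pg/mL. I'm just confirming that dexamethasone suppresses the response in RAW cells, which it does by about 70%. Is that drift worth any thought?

No, a shift from 2.3 to 2.1 is ordinary variation between plates, usually from small differences in development time or room temperature. Running a curve on each plate corrects for it, and your pooled control agreeing within 4% shows that it did. Your blanks and duplicates are fine too, so you can trust the 70% suppression and carry on.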